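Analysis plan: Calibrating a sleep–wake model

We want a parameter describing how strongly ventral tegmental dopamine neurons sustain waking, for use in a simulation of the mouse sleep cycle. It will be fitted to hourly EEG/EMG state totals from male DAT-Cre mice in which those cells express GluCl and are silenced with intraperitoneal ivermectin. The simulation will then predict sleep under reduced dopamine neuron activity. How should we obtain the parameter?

A parameter fitted directly to ivermectin minus vehicle would absorb any sleep effect of the drug and pass it into every prediction. At 10 mg/kg, ivermectin raises wakefulness and lowers NREM and REM sleep in these mice without functional GluCl. The fitted wake drive could therefore be too weak or have the wrong sign.

We will instead collect data at 5 mg/kg, where silencing reduces dark-phase waking on days two to four and controls show no detectable change over 48 hours. We will first screen that dose in mice given only the β subunit, beginning with a 24-hour baseline. Both groups will receive vehicle and then ivermectin, matched for volume and circadian time, with four days recorded after each.

For each state and period, the fitting target will be:

(ivermectin − vehicle) in α+β mice − (ivermectin − vehicle) in β-only mice.

We will test the group × treatment interaction and check that apparently flat controls have confidence intervals excluding an effect of the target's size. Only this contrast, with its uncertainty, will enter the simulation.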